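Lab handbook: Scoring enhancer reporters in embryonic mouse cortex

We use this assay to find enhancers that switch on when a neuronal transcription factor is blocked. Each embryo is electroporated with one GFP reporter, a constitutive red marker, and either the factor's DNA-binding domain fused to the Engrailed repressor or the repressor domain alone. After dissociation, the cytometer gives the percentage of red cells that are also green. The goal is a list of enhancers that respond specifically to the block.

A quick test of fusion against repressor alone could list enhancers that merely share in a general rise. Such fusions can lift even unrelated reporters roughly two- to fourfold. Evidence for that range is narrow, so measure it in cortex.

1. **Run an enhancer from an unrelated cortical cell type under both effectors.** This essential reference measures the general rise. Use the same backbone, confirm countable signal, and avoid enhancers or cell types that the factor controls.
2. Include an enhancerless vector for leakiness only, because it can stay dark while real enhancers climb.
3. Add known induced and repressed reporters, whose opposite movements show that the block worked.
4. Collect about four embryos per condition in each of two independent experiments to check reproducibility.
5. For each reporter, calculate F = mean percentage with fusion / mean percentage with repressor alone. Inspect the baselines, since high ones cap F and tiny ones destabilize it.
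6. **Calculate S = F(candidate) / F(reference)** to discount the shared rise. List a candidate only if it increases significantly and S clearly exceeds 1 both times. Record reference-sized increases as indistinguishable from background.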